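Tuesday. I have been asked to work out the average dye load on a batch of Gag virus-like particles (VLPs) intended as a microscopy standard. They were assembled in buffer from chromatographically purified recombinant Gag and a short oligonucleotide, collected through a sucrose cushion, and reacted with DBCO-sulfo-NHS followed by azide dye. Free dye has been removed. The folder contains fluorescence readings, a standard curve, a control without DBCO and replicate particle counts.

I should use the ordinary calculation, dividing bound dye by particle number.

When would that mislead me? Gag VLPs harvested from cell culture come through a sucrose cushion together with extracellular vesicles. Those vesicles can capture nearly all of an amine-directed label even when they are a minority, so an average of hundreds of dyes can conceal mostly undetectable VLPs. With such material, I would label matched mock vesicles and see whether they accounted for the signal.

This batch, however, was assembled from purified protein in buffer. Nothing budded from a cell, and there is no vesicle population to take the dye. A mock-transfected culture would answer no question about it.

I will convert fluorescence to molar dye concentration with the standard curve, correct for dilution, and multiply by Avogadro's number. Dividing by particles per litre gives dyes per particle. I will do the same for the control without DBCO and subtract it to allow for dye that merely stuck. The difference goes in the report as mean dyes per VLP, with its replicate error.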